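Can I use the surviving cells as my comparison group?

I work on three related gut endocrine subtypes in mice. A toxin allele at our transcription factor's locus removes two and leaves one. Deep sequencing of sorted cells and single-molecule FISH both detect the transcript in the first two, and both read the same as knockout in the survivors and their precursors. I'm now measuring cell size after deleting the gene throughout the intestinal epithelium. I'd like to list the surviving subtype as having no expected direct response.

Yes, go ahead. The time to worry is when survival is the only reason for calling a population negative. A locus can be too quiet to deliver a lethal amount of toxin and still supply a useful amount of transcription factor. In that case, a knockout can move the supposedly negative cells the same way as the stronger expressers and weaken whatever they do.

Your sequencing and FISH settle that question. Both can detect the transcript, both were checked against knockout, and neither finds it in these cells or their precursors. You have no grounds for predicting a direct shift in their size.

Run the ordinary comparison. Sample the same intestinal segment and the same position along the crypt-villus axis in mutants and littermates. Identify subtypes with markers that do not depend on the deleted gene, measure them blind, count them, and use the mouse as your replicate.

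Keep the word "direct" in your prediction. Their neighbors lose the gene too, so report the survivors' measurements in both genotypes as you would for any comparison group.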